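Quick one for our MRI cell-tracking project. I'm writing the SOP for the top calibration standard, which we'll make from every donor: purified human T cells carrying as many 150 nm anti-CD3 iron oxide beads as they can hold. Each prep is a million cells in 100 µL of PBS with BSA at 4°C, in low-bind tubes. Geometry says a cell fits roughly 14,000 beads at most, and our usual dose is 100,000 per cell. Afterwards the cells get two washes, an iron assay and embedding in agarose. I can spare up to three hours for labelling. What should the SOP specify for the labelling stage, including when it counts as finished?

A bead sticks when it meets a cell with a working antibody facing CD3. Beads with many well-oriented antibodies will do that sooner than poorly coated ones, so the cells could be sorting the suspension as they load. Is our sevenfold excess then an excess of beads that can bind? We only know the total. If good binders are scarce, uptake could fade while there is still room on the membrane, and we would see the difference only by supplying new beads.

That makes an early plateau possible, without predicting one. Its size comes from a small body of measurements on such beads, where a single incubation may deliver only around half of what repeated ones do, and about three rounds usually suffice. Whether bead variation is really responsible remains uncertain.

Given that risk, let's specify 30 minutes at 4°C with 100,000 beads per cell and gentle mixing, then pellet, discard the supernatant and repeat with fresh beads, for three rounds in all. Labelling is finished when an extra round no longer raises iron per cell, which we should check with a fourth-round tube before fixing the number.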